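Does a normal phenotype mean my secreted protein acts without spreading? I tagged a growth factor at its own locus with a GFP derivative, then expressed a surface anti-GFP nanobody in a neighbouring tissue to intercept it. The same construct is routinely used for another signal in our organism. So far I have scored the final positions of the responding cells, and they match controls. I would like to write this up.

Writing it up now could mistake a failed trap for dispensable spreading. Tag compatibility doesn't guarantee capture, so image the intercepting tissue for trap-dependent ligand accumulation. If there is none, try expressing the receptor isoform that binds your ligand there, as works with EGL-15(5A) in worm muscle for EGL-17. Confirm accumulation, then confirm reduced ligand in correctly positioned target cells against stage-matched controls. Even that working sink displaces only about half the cells. Other ligands need their own validation, and a bystander cannot intercept one delivered solely through cell contacts.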